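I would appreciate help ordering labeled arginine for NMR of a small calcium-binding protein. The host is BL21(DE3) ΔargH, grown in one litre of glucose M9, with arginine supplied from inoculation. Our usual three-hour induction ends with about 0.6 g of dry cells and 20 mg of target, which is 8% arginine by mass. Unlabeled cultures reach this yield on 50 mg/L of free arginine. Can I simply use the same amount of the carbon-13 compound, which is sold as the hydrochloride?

Yes, you can. A consumption budget misleads when the host can synthesize arginine, because feedback inhibition does not ensure that the supplied label dominates. In such strains, incorporation follows a sigmoid, remaining low up to about 40 mg/L and passing 85% at 80–120 mg/L. Labs report mixed results on those figures, so they need checking wherever they are used.

Your strain lacks argH, which encodes the last enzyme of arginine synthesis. It cannot dilute the label with arginine of its own. Too small a supply would limit growth and yield, while enrichment would stay high. Proceed in the usual way.

1. Estimate the demand. Arginine makes up roughly 5% of dry cell mass, so the cells need about 30 mg. Counting the target separately adds 1.6 mg, for about 32 mg in all.
2. Allow a margin for metabolic losses. Your 50 mg/L provides one and already supports the yield you want.
3. Multiply by 1.2 for the hydrochloride, giving 60 mg for the litre. Order a little extra for a test culture.
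4. Confirm that your starting colony fails to grow in M9 without arginine. This guards against a strain mix-up.
5. Pellet the starter and wash it in M9 salts so that little unlabeled arginine is carried over.
6. Inoculate the medium containing labeled arginine, then grow, induce and harvest on your normal schedule.
7. Measure the intact masses of labeled and unlabeled protein. Divide their difference by the shift expected if every arginine were labeled to obtain the incorporation.

Expect a value near the enrichment of the stock. If it is much lower, look for an unlabeled source, such as leftover rich medium, before buying more label.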